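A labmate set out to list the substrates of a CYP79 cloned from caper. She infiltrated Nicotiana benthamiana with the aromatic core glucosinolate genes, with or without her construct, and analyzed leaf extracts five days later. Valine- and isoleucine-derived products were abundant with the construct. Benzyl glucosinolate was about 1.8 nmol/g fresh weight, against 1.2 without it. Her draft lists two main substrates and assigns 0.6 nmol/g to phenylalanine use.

Benzyl glucosinolate in these leaves has two possible sources: oxime from the introduced enzyme and, presumably, oxime from the host. The host's share can disappear when a vigorous CYP79 is expressed. Her 0.6 is therefore a lower bound.

The draft should give both measured values. Any attribution should span max(0, candidate − control) to the full candidate value, here 0.6 to 1.8 nmol/g. This ignores sampling error and assumes that host production has not risen. A significant excess supports phenylalanine use, whereas a nonsignificant one leaves it open.

Her next infiltration should include CYP79D2, which does not use phenylalanine, with unchanged partner genes and strain doses. She should display every product for both controls, with detection limits. Less benzyl with CYP79D2 would show that the background shifts, which is worth checking because the effect is thinly documented. It would not supply a new number to deduct. Microsomes fed phenylalanine alone can confirm oxime formation.

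Finally, she should rank substrates only after repeating with the aliphatic core genes, and name the pathway behind each profile.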